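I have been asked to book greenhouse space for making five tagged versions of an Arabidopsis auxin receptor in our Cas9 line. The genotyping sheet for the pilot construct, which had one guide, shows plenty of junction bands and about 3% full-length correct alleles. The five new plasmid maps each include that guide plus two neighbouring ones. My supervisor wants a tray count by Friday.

I can't carry that 3% over to these maps. When one guide already works well, adding others may cut no better and can lower precise yield severalfold, while junction bands look as plentiful as ever. I would book too few trays. Extra guides are for loci that target poorly, so I'll ask for the pilot's single cassette and allow at least 3/0.03 = 100 transformants per version. The evidence is slim and other labs' experience varies, so I'll reserve room to check one three-guide version alongside, counting only full-length alleles amplified from outside both arms.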